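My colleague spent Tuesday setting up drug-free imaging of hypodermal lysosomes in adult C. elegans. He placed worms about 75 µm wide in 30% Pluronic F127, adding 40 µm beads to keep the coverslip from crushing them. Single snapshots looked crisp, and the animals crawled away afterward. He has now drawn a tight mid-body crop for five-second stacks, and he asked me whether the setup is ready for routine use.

Adult worms stay put in this gel only when they are also pressed hard against the glass. With no compression they shift around 120 µm in five seconds, and with his beads he should still expect about 24 µm. A brief exposure hides that motion, but over a whole stack it could carry lysosomes out of his crop.

My main recommendation is to change to 30 µm beads. His present compression is 1 − 40/75, or 0.47, which falls short of the 0.5–0.6 needed. The smaller beads give 0.6, leaving the body a little under half its original thickness and typically moving only 1–2 µm. He should keep the suspension at 4°C and seat the coverslip on a single bead layer within two minutes, as early gelling can hold the gap open.

His worry about injury is reasonable, but adults cope well with this squeeze for ten minutes. He can confirm that by comparing their thrashing with that of unmounted worms.

Since the mount has not performed equally well everywhere, he should also track a landmark every five seconds in several animals before redrawing the crop. Lysosomes may still need registration over a few microns.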